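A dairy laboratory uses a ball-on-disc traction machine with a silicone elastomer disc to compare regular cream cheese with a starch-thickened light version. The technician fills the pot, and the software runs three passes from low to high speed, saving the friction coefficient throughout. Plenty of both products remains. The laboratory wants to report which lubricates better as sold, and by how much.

**1. The usual approach is to drop pass one as running-in, or to average all three. Why can that mislead here?**

Rubbing appears to fuse fat droplets into a coating that stays on the surfaces. Subsequent passes may then measure broken cream cheese, typically with a lower, narrower boundary peak. One product may change far more than the other, so both friction and the difference between products can be understated. Close agreement between passes two and three does not rule this out.

**2. How should the measurements be collected and summarised?**

Clean and refill the pot for every replicate, keep handling and rest time identical, and do no running-in with cheese present. Record three ascending passes. For each pass number, calculate the mean and standard deviation at each speed across fillings, or across independent batches if available. **Report the mean of the first passes as the product's Stribeck curve**, and plot the other two separately.

Examine each unsmoothed, untrimmed first pass for a local dip, after which the material may already be altered. Look around 0.3–0.5 mm/s if the machine reaches it, although the position may differ here. For each filling, calculate (μ₁ − μ₃)/μ₁ from the peaks of passes one and three. A small fall with unchanged peak width and no dip suggests shear stability.

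Compare first passes at the peak and at speeds chosen beforehand, including some within the proposed eating range of 2–200 mm/s, where gaps may be smaller.

**3. What should be checked before drawing conclusions?**

Run a stable Newtonian oil on a new disc. If it drifts similarly, condition and clean discs before adding cheese. See whether the product ranking survives across passes, and examine droplets microscopically before and after rubbing. The explanation rests mainly on curve shapes from model spreads, and first passes are not proven to predict mouthfeel better.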